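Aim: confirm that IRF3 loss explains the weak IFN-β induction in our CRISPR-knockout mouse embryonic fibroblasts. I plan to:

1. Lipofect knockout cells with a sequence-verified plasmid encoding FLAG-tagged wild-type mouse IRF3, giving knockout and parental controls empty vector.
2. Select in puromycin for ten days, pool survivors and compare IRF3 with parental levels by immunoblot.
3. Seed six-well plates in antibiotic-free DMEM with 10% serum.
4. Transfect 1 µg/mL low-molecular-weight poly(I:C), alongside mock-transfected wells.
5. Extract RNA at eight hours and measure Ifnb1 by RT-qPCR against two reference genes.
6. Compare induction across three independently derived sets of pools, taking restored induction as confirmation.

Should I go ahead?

For this rescue to work, the plasmid has to yield IRF3 that is phosphorylated, enters the nucleus and switches on Ifnb1. We first meet a possible complication at lipofection, because cytosolic plasmid DNA can activate cGAS and STING and prime the interferon response. That would matter a day after transfection, but ten days of selection should let it subside. The controls also receive plasmid, and the mock wells would reveal lingering Ifnb1 expression in the rescued cells.

Next we ask how much protein the survivors make. Some resistant cells may express none, making rescue partial, while heavy overexpression could compensate for an unrelated defect. The immunoblot against parental cells tells us whether average expression is in a sensible range, and three independent sets of pools make an integration accident unlikely. The FLAG tag could impair function, but that would weaken rescue and so would not give a false confirmation.

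Then we follow the stimulus. Transfected short poly(I:C) reaches the cytosol and mainly engages RIG-I, which signals through MAVS and TBK1 to IRF3. Any that stays in endosomes and engages TLR3 also converges on IRF3. Puromycin could disturb translation, but it is absent from the assay medium.

Finally, the transcript can decay or be amplified by interferon feedback through IRF7. At eight hours it should still be readily measurable, and feedback set off by restored IRF3 is a legitimate part of the rescue. Since the claim concerns induction, we do not need to measure secreted protein, and two reference genes give reasonable protection against a shifting denominator.

I am fairly confident that none of these risks warrants a change, so go ahead as planned. If induction returns at roughly parental IRF3 levels while empty-vector knockouts stay weak, the risk of wrongly attributing the defect to IRF3 loss is low.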